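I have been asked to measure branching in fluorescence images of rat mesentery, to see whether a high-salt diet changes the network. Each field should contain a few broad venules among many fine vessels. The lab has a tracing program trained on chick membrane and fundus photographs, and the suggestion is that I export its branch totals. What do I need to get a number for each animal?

Those broad venules need my attention first. In mouse skinfold chambers, a tool with this training reports up to about ten times the hand count despite similar lengths and plausible overlays, probably because it turns thick vessels into meshes and repeats junctions. For mesentery, that is a reason to check. I will look inside the widest vessels for false junctions, then trace, skeletonize and count identical regions from both diets under one capillary rule. Unless the program stays close to me in both, including the densest fields, I will count everything myself.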